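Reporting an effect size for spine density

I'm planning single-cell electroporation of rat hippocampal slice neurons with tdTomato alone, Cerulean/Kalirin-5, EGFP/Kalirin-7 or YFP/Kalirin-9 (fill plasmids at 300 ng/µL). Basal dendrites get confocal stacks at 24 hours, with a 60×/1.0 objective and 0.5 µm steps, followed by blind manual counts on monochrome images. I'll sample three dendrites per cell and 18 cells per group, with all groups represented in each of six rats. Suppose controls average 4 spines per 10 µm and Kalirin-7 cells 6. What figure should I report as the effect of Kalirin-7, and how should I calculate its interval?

Let's put the two means on the board: 6 minus 4 is 2 spines per 10 µm, and 6 over 4 is 1.5. Before we credit Kalirin-7, we should notice that controls are counted with tdTomato and Kalirin-7 cells with EGFP. Monochrome images hide the colour from the counter, but they don't equalise brightness or resolution.

How large would that bias have to be? To turn equal densities into 4 versus 6, we would have to miss in red a third of the spines we could count in green. Green gives roughly 10 to 15% finer resolution, which might separate a few crowded spines, but their average spacing is around 2 µm against lateral resolution of about 0.3 µm. Meanwhile, tdTomato is the brighter protein, which helps us find thin spines in controls. Spines hidden above or below the shaft are lost in both groups, and neither soluble fill is likely to change real density by anything like 50% in a day. We can expect the colours to shift the estimate only modestly.

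Next we ask what sets the interval. Our 54 dendrites per group share cells and rats, so treating them as independent would probably make it too narrow. Since every rat contributes both groups, we can average dendrites within each cell, average cells within each rat and group, and take six Kalirin-7 minus control differences.

With three cells per group per rat, we report an increase of 2 spines per 10 µm, or 50% over tdTomato controls, at 24 hours. The 95% interval is the mean difference ± 2.57 × s/√6, where s is the standard deviation of those six differences. If s were 0.8, for illustration, we would get about 1.2 to 2.8. For the relative effect, we do the same with the six log ratios and exponentiate the mean and limits.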